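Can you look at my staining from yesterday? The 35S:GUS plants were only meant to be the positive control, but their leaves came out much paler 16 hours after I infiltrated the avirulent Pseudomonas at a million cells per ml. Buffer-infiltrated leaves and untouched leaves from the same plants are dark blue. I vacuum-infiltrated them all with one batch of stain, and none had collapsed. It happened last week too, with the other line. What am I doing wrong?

Probably nothing. With two lines affected and the buffer controls dark blue, my best bet is a real fall in 35S:GUS output. That can happen within a day in leaves infiltrated with avirulent Pseudomonas, even though GUS is usually very stable. The mechanism is unclear, and 35S output holds steady or rises in some labs, so confirm it in your lines. Early cell death, which can precede collapse, could also cost you enzyme, or defence responses could hinder substrate entry or colour development.

Next time, compare buffer, avirulent bacteria and the matching virulent strain at 0, 6 and 16 hours. Split the leaves between staining, trypan blue, a fluorometric MUG assay and GUS qPCR, using reference genes that stay steady during infection. Normal MUG activity points to staining, so cut strips and pretreat in cold 90% acetone for 20 minutes. Low activity with dead cells calls for an earlier harvest or a tenfold lower dose. Lower RNA in living tissue points to reduced expression, while steady RNA with low activity suggests reduced translation or enzyme loss. Mixing infected and mock extracts will reveal any enzyme inhibitor.

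Meanwhile, use untreated 35S:GUS leaves as your staining control, and don't normalise to the infected ones. Try a UBQ10 reporter if you need an infected control, checking first that it holds steady. Keep the infected 35S leaves in the experiment, because the same effect could hide induction of your test reporter or make it look specifically repressed.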